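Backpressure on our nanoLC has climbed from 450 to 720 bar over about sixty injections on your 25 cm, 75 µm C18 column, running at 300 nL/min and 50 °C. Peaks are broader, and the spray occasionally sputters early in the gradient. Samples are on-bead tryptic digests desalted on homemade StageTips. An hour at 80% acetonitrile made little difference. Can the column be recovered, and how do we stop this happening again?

Possibly, depending on where the restriction is. The likeliest cause is beads or StageTip fines plugging the inlet, which acetonitrile won't dissolve. Next come undigested protein or detergent on the column head, and a partly blocked emitter, which would also explain the sputtering.

First, depressurise, disconnect the column and run at 300 nL/min. If pressure stays above the usual system baseline, check the lines, valve and any trap. Otherwise, reconnect without the emitter, if it detaches. A large drop means you need a new emitter.

If the column is responsible, run 50:50 isopropanol and acetonitrile at 100 to 150 nL/min and 50 °C for two hours, away from the source and within the pressure limit. Re-equilibrate and inject a standard digest. Only backflush or trim the inlet if your column's instructions allow it, since an unfritted bed can unpack. Replace it if peaks remain broad or pressure stays above roughly 550 bar.

To prevent a repeat, remove the beads with two rounds on the magnet or a spin filter. After desalting and reconstitution, spin at 16,000 g for ten minutes and leave the bottom few microlitres behind. Give the beads three detergent-free washes before digestion, and elute StageTips with 40 to 50% acetonitrile to leave more protein behind. A trap column adds inexpensive protection, and logging starting pressure will expose any troublesome batch.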